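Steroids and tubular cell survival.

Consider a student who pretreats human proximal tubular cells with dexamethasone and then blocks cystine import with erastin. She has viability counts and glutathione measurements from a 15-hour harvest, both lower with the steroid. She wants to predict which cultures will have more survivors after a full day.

The ranking may reverse. Glutathione depletion favors early death, but receptor-driven ferritin induction and reduced labile iron apparently protect later. She should hold pretreatment constant and sample until control death is extensive, dividing steroid viability by vehicle viability in each erastin-treated replicate at each time. Reversal requires a treatment-by-time interaction and a ratio that moves from below 1 to above 1. She should also measure ferritin and labile iron in both phases. The evidence comes from one line, and the mechanism needs testing by iron repletion or ferritin knockdown.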